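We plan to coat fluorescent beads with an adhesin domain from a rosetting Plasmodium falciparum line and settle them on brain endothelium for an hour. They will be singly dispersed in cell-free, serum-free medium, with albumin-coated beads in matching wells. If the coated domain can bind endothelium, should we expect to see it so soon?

Most people would worry about beads sticking nonspecifically, but your albumin beads will measure that.

A subtler issue is that this adhesin has a second partner, and a site engaged by one partner can be invisible to another. With live rosetting parasites, surrounding red cells probably block contact, so detection can require an overnight start from unpurified rings and an inverted gravity wash. That finding is inconsistent across labs, and you should check it if you move to whole parasites.

Such covering needs red cells or clumping, though, and your suspension has neither. Each bead arrives with its coating exposed.

If the domain binds well enough in this form, expect counts above the albumin control within the usual incubation. Go ahead with the hour, wash both sets of wells identically, and compare beads per mm² across preselected fields.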